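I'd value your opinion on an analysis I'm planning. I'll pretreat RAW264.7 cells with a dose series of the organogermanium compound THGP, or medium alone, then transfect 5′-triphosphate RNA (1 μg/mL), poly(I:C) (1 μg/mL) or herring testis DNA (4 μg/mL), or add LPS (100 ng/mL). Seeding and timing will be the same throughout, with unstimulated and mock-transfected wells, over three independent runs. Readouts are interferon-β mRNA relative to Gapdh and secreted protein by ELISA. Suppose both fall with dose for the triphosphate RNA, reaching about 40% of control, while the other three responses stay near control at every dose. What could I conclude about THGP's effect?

A fall in interferon output could arise simply because THGP kills cells or slows their growth. To explain this result, it would have to remove about 60% of the culture's productive capacity. A loss that large should also lower the responses to poly(I:C), DNA and LPS, since those wells share the same seeding, doses and timing, yet they stay near control. Moreover, interferon-β mRNA falls relative to Gapdh, which largely corrects for cell number. A viability assay would be a reasonable supplement, but general toxicity is not a credible explanation for this pattern.

Reduced transfection is another candidate, and it too would need to be substantial. Poly(I:C) and herring testis DNA also have to be delivered into the cells, so their preserved responses argue strongly against a general delivery defect. An effect confined to one cargo remains possible, but is less likely, particularly with a second RNA unaffected at the same concentration.

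The comparators also help to locate the effect. Triphosphate RNA is sensed by RIG-I, transfected long poly(I:C) mainly by MDA5, DNA by cGAS and STING, and LPS by TLR4. These routes converge on TBK1 and IRF3, and the two cytosolic RNA sensors share MAVS. Inhibition of that common machinery should therefore have affected more than one stimulus.

The supported conclusion is that THGP selectively and dose-dependently suppresses interferon-β induction by 5′-triphosphate RNA in RAW264.7 cells, by about 60% at the most effective dose tested. Agreement between mRNA and protein indicates that the effect arises at or before transcript accumulation, and the selectivity points to an early step in the RIG-I pathway, probably ligand recognition or receptor activation. Whether THGP acts on the RNA or on RIG-I itself would require binding experiments, but the planned analysis is sound for establishing selective inhibition.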